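Read hastily, the big spontaneous blips at hyperexcitable fly synapses would each pass for one vesicle of transmitter. Probably several vesicles are releasing together. Using the average blip as a yardstick then undercounts the vesicles in a stimulated response, so the true unit has to be measured separately. My takeaway is that one event needn't be one unit.

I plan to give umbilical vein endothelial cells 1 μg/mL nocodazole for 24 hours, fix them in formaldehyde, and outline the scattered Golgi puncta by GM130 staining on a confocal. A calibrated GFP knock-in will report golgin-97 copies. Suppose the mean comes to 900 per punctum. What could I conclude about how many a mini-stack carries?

I too would be averaging detections that might hold several units, which inflates the unit. My puncta are the blips, and mini-stacks are the vesicles. So 900 could describe a punctum well while overstating a stack.

Nocodazole can leave about half the objects in these cells as apparently stable dimers. That would make my figure 1.5-fold high, and the answer nearer 600. Labs disagree on this, so I need my own dimer fraction.

I'll keep touching pairs whole, deconvolve, and measure each long axis. Dividing by 0.6 μm and rounding, with a minimum of one, gives stacks per object. For each cell, I'll divide summed molecules by summed stacks. Before quoting the result, I'll check that dimer-length objects are about twice as bright, and confirm pairing and unit length by electron microscopy.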